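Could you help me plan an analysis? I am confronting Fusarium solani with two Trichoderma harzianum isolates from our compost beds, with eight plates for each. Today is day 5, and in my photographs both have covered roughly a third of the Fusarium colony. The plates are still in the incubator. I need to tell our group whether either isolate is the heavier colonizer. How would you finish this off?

Measure DNA before calling it a tie, because similar coverage can conceal thicker growth or invasion along the agar beneath Fusarium. From each plate, collect all mycelium within the Fusarium outline, including the top and bottom layers. Weigh, freeze and homogenize it, then extract a weighed portion. Run absolute qPCR against known standards, using Trichoderma-specific primers for a target that is single-copy in both isolates. Multiply copies per reaction by dilution factor × (elution volume/template volume) × (harvest mass/extracted mass). Compare the isolates' log10 totals, with plates as replicates.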